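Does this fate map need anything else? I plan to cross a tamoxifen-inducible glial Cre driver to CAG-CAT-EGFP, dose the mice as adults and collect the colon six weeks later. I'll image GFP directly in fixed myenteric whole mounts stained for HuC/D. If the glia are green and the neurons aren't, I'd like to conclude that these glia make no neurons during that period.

**Best answer:** Your conclusion would rest on dark cells from a single reporter. In the olfactory epithelium of four-week-old P0-Cre mice, native CAG-CAT-EGFP fluorescence misses neurons that ROSA26-lacZ reveals with amplified staining. Whether silencing or faint GFP is responsible is unsettled. Results differ between labs, and in gut this is a risk to check for.

Cross your driver to ROSA26-lacZ too, dose identically, and stain for β-galactosidase with tyramide amplification alongside HuC/D. Set thresholds on identically processed Cre-negative colon and survey many ganglia.

In several EGFP mice, compare native fluorescence with amplified anti-GFP on neighbouring pieces, including Cre-negative controls. Use amplification if it finds clearly more neurons. Finding none either way leaves silencing, failed recombination and true absence all possible.

As a precaution, confirm with germline Cre that nearly all adult myenteric neurons can display each reporter. That tests expression only, so also validate recombination at your dosing age. With an inducible driver, keep the ROSA26 comparison even if the germline control looks perfect.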